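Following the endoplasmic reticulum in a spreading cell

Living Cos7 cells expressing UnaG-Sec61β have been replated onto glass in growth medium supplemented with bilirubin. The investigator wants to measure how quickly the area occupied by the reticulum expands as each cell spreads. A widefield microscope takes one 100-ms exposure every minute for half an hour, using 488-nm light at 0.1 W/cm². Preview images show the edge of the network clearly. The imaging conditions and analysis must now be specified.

Ordinary, air-equilibrated culture medium is the right choice. UnaG needs an oxygen scavenger alongside bilirubin when it is imaged molecule by molecule at hundreds of watts per square centimetre. There, rapid photo-oxidation cuts each flash short, and prolonged exposure can freeze the cell's movement. Here the intensity is 0.1 W/cm², thousands of times lower, and the sample is lit for only about three seconds in total.

A rough calculation supports this choice. In air, the off-rate in reciprocal seconds is about 0.10 times the intensity in W/cm². Extrapolating to this setting gives 0.01 per second, so only about 3% of the molecules would go dark over the whole series, even before any rebind fresh bilirubin. Removing oxygen would offer little benefit and could disturb spreading.

1. Use phenol-red-free growth medium with the same bilirubin supplement as in the previews. Protect the bilirubin from room light.
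2. Hold the chamber at 37 °C with humidified air and the carbon dioxide level that the medium requires. Let the temperature settle to limit focus drift.
3. Select well-separated, moderately expressing cells with room to spread, and confirm that no pixels are saturated.
4. Record the series at the planned settings, keeping the light off between frames.
5. Subtract the background and outline the outer boundary of the network, using the same rule for every frame. Inspect the outlines by eye.
6. Convert the enclosed pixels to square micrometres, plot area against time, and fit the slope over the period of steady expansion. Repeat with independently prepared dishes.
7. As a routine control, image some cells only at the beginning and end. Similar expansion in these cells indicates that repeated exposure has not altered the result.

Report the expansion rates together with the intensity, exposure time and frame interval.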